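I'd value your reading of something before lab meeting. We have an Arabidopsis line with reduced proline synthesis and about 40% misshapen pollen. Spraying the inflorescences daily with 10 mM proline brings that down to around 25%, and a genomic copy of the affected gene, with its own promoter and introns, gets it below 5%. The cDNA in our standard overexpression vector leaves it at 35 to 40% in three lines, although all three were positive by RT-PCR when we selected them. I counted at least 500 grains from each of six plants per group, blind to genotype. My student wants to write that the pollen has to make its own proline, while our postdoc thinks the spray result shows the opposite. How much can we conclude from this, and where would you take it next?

You can conclude that the gene is needed for normal pollen and that proline shortage very likely contributes, but neither of them has shown where it must be made.

The spray shows that external proline helps, without showing that surrounding tissues normally supply it. The cDNA result fits your student's view if the vector uses 35S, which is weak in Arabidopsis pollen. However, it is also poor in the tapetum, and RT-PCR on leaves or seedlings says nothing about anthers. Silencing around flowering or a nonfunctional construct could also explain the failure.

I'd take these steps next:

- Measure transgene RNA and proline in the cDNA lines' inflorescences. Failed rescue is uninformative if proline is at mutant levels. If the construct is 35S:P5CS and has gone silent, watering with 100 mM NaCl twice weekly from the onset of flowering may restore floral proline. Before rescoring, check that proline exceeds salted mutant levels and approaches unsalted wild type, and that salted wild-type pollen stays normal.

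- Cross heterozygotes reciprocally with wild type and genotype about 200 progeny each way. Reduced transmission only through the male supports a requirement within pollen.

- Examine heterozygotes in qrt1. Defects in up to two grains per tetrad point to the grain's own genotype, while normal tetrads suggest that parental tissue suffices.

- Express the same tagged cDNA from the native promoter, a pollen promoter such as LAT52, and a tapetal one such as A9. Add a microspore promoter if defects begin early.

Before the meeting, score any heterozygotes you have flowering. About 20% misshapen pollen would favor your student, and background levels your postdoc. For now, write that the defect is complemented by the genomic copy and partly rescued by external proline.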